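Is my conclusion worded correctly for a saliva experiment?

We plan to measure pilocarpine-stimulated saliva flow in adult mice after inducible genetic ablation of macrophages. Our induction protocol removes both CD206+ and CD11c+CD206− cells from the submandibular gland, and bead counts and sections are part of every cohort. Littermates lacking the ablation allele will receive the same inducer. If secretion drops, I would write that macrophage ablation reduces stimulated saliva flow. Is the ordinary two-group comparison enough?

Yes, it is enough for that sentence.

You would have a problem if you were giving a short course of anti-CSF1R and attributing the result to CD11c+CD206− cells on the assumption that their CD206+ neighbours stayed behind. How well CD206+ cells survive that antibody in this gland varies from lab to lab. Anyone making that claim should first try their own regimen against isotype controls and obtain absolute counts of each population.

Your system removes both populations, your routine counts verify the removal, and your conclusion concerns macrophages collectively. No part of the argument requires one subset to survive, so an extra selectivity pilot would not change it.

Choose group sizes from the variability of saliva flow and the smallest difference you care about. Balance age and sex, standardise the pilocarpine dose and collection period, and collect blind to genotype. Compare the groups with the mouse as the experimental unit, and use your proposed wording if secretion is lower.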